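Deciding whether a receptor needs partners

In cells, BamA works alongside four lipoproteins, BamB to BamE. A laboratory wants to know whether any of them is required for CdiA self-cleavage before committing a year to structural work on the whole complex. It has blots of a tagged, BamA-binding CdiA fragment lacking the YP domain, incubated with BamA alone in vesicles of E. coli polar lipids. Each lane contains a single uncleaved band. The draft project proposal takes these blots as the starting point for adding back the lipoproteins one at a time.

A hasty reading would declare BamA insufficient and launch a search for a partner that the reaction does not need. Polar extract fails to support cleavage even when the receptor is present. Its success in BamA folding assays is no reassurance, because CdiA seems to bind BamA and then enter the bilayer independently of the gating action.

Sufficiency must be judged in a permissive lipid. Saturated phosphatidylcholines with 10 to 14 carbons per chain qualify, and DMPC (14:0) is the strongest. Longer chains, unsaturated chains, and short-chain PE or PG give no detectable product.

To prepare the vesicles, add 40 µl of 20 mg/ml sonicated aqueous DMPC to 200 µl of 10 µM BamA in pH 8 Tris-buffered saline containing 0.03% dodecyl maltoside, giving about 600 lipids per protein. Make a matching batch without BamA. Allow five minutes on ice, then a further 30 minutes of chilling after adding 8 ml of buffer without detergent. Collect the vesicles at about 250,000 × g for two hours, resuspend them in 200 µl, and sonicate briefly until they turn translucent.

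Incubate about 2.5 µM reconstituted BamA with 1 µM CdiA taken freshly from urea. Maintain 25 °C, just above the lipid's melting point, and sample across four hours. From an N-terminal tag blot, compute cleaved/(cleaved + uncleaved).

Cleavage of around 70% or more, over an empty-vesicle background near 10%, indicates that BamA needs no lipoprotein partner here. The background is too small to justify a more restrictive lipid. Confirm that a receptor-binding mutant drops towards it and that a cleavage-site mutant stays uncut. Should the signal be low, pellet the vesicles and wash with carbonate. Most CdiA, roughly four fifths, should resist extraction by 30 minutes.

The conclusion covers this fragment and these conditions. It does not exclude a contribution from the lipoproteins in a membrane containing lipopolysaccharide.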